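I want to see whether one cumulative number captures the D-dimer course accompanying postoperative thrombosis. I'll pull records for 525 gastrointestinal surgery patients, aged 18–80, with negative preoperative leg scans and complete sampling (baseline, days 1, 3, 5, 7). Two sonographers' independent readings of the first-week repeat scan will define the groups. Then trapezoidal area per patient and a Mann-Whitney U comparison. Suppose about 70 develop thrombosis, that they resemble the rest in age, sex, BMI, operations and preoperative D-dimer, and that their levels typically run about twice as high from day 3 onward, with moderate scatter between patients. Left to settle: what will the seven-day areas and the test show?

The trapezoidal weights for baseline and days 1, 3, 5 and 7 are 0.5, 1.5, 2, 2 and 1 days. The doubled readings thus carry five of the seven days' weight, and probably more of the area, since baseline is low. For illustration, levels of 0.5, 2, 3, 3 and 3 mg/L give about 18 mg·day/L, and doubling the last three gives about 33.

The groups are unmatched, so could age, sex or BMI create that gap? They would have to differ substantially between groups, yet they are similar, as are the operations and preoperative D-dimer. They cannot plausibly account for a twofold separation.

With about 70 patients against 455 and moderate scatter, a shift this large is easily detected, although individual areas will overlap.

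The thrombosis group's median seven-day area should be roughly 1.7 to 1.9 times that of the others, and the Mann-Whitney test should be clearly significant, very likely at p < 0.001. One cumulative number will capture the higher D-dimer course accompanying thrombosis.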